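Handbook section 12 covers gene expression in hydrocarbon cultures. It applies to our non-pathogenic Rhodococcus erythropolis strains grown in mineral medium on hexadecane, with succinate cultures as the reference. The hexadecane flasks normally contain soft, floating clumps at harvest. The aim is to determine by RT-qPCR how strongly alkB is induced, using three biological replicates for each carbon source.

1. Pilot both substrates, because this procedure has had limited validation. Grow one spare per triplicate if about nine-tenths of preparations succeed, or two if nearer four-fifths do.
2. Pellet about 10 mg of wet cells and remove all medium to avoid diluting the enzyme. Soft alkane clumps need no wash.
3. **Incubate in 100 µL of 40 mg/mL lysozyme at 37 °C for one hour.** This is the decisive step. It overcomes the mycolic acid envelope where short, weak digests can fail. SDS adds no clear benefit, and steel beads mostly give degraded RNA or nothing.
4. Add the silica kit's lysis buffer and purify as directed. Do not substitute TRIzol, which is unlikely to deliver intact RNA here.
5. Apply DNase and run controls without reverse transcriptase, since much DNA can carry over.
6. Check integrity on a gel. Expect a 23S:16S intensity ratio around 1.4–1.5. Smearing or a ratio of 1 or below suggests degradation.
7. Before interpreting modest or transient responses, compare with cells stabilized at harvest, because transcripts may change during digestion.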